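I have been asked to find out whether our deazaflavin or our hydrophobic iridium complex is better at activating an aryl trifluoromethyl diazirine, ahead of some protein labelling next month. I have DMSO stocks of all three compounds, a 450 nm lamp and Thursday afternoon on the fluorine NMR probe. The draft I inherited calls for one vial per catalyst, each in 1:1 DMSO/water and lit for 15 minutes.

That solvent is there to dissolve the iridium, but it is not inert. Under light, deazaflavin oxidises DMSO to dimethyl sulfone and breaks down sooner as a result. I could mistake a short-lived catalyst for a weak one.

So my deazaflavin vials will contain 980 µL of PBS at pH 7.4, 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst. The stocks contribute just 2% DMSO, which is tolerated. The iridium can keep its mixture.

I will seal everything, sparge with argon for 10 minutes and irradiate for 1, 2, 5 and 15 minutes, since two finished reactions look alike. After adding 100 µM 4-(trifluoromethyl)benzoic acid, I can calculate percentage conversion as 100 × (1 − R/R₀), with R the diazirine-to-standard ¹⁹F integral ratio and R₀ its dark-control value.

The size of the solvent penalty is only roughly known, so I will also swap the media where solubility allows. The buffer results will count most, and I will confirm the winner on protein in aerated PBS.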